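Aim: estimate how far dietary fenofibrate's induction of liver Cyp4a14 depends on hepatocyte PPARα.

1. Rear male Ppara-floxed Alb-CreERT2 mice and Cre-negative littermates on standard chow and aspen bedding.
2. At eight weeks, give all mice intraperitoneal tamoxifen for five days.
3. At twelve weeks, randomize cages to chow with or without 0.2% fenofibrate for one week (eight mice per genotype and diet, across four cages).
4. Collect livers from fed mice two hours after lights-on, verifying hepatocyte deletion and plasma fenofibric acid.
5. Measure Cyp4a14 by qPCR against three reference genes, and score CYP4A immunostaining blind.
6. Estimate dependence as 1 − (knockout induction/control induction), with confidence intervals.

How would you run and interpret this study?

We can start with what the mice meet before fenofibrate. Tamoxifen acts on oestrogen receptors and can disturb the androgen signalling that keeps Cyp4a14 low in males, while its usual oil vehicle supplies fatty acids that can activate PPARα. However, every mouse is injected, more than three weeks pass before the diet starts, and each genotype has its own chow baseline. Any lingering effect should be small beside a fibrate response. Bedding can also induce liver P450s, but that concern belongs mainly to cedar and pine, and we have aspen.

Next we ask what else the diet does. It could reduce feeding, and fasting itself induces Cyp4a14, but collecting fed mice just after their nightly meals limits that risk. Plasma fenofibric acid will show whether the genotypes had different exposure. Fenofibrate also enlarges the liver and can shift housekeeping transcripts, though drift across three reference genes is unlikely to rival the expected induction.

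Hepatocytes that escape deletion deserve more thought, because fenofibrate will both induce them strongly and encourage them to divide. A few could produce a residual signal resembling PPARα independence. The deletion check and staining address this: scattered bright cells would suggest escape, whereas widespread weak induction would suggest another route. The antibody probably recognizes several CYP4A proteins, but qPCR supplies the isoform specificity.

Finally, deletion may lower basal Cyp4a14 so far that a trivial rise looks like a large fold change. The formula tells us what share of the response is lost when induction means the amount of transcript gained.

I would go ahead as planned, taking induction as treated minus chow expression on a common linear scale. I am fairly confident that this will estimate hepatocyte PPARα dependence in males at this dose and duration, with a small risk of underestimation from undeleted cells.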